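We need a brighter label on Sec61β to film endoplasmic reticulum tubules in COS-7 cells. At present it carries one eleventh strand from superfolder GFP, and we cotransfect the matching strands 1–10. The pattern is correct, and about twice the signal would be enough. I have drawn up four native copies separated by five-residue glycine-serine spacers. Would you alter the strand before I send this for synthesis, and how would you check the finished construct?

Send it as drawn. Redesign is worthwhile when a strand works alone but complements poorly in tandem, as happens with mNeonGreen3A, whose repeats probably associate through hydrophobic residues. Your strand comes from superfolder GFP, which repeats well with ordinary glycine-serine spacers. Four native copies should give roughly two to three times your present signal, which meets your need.

Put the array in the same position on Sec61β as the existing tag. For the brightness check, express a reference fluorophore from the transcript of both the one-copy and four-copy constructs, and put a different marker on the plasmid for strands 1–10. Transfect four parts of that plasmid to one part of tag plasmid, using the same total DNA in every well.

Select marker-positive cells, find the median ratio of green to reference fluorescence for each construct, and divide the four-copy value by the one-copy value. A gain below four is normal. Once you have confirmed normal emission and normal tubules without aggregates in strongly expressing cells, start filming.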